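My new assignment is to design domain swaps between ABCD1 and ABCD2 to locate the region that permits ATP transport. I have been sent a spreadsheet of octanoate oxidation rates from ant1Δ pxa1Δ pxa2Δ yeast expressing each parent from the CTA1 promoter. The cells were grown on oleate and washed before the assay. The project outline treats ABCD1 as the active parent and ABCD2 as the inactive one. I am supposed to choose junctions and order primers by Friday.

The design only makes sense if ABCD2 is really inactive, and oleate cultures cannot establish that. They make oleoyl-CoA, which apparently competes with ATP at ABCD2, and the masking survives washing. ABCD1 prefers longer chains and stays detectable. My swaps could end up mapping fatty acid preference.

I will hold the primer order and retest both parents and empty vector. After at least 24 hours in selective 0.5% glucose, they will grow overnight at 28°C in 2% ethanol medium containing neither fatty acids nor Tween 80. That leaves sufficient β-oxidation capacity. I will assay washed cells for an hour with 10 µM [1-¹⁴C]octanoate and calculate (labelled CO₂ + acid-soluble products) / (time × cell number).

Since competition is unproven, parallel cultures will get oleate for ABCD2 or 100 µM C22:0 for ABCD1, each with matched vector. I expect smaller gains there. ABCD2's support comes only from oxidation, so I also want a peroxisomal ATeam measurement. If both parents supply ATP after ethanol growth, we have no inactive parent and need a different design.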